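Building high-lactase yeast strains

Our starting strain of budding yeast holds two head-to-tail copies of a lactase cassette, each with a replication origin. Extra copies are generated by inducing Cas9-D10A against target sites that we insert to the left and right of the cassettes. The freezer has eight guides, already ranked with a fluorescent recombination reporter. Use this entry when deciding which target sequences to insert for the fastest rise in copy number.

Solo expansion rates do not add predictably. Two strong nicks can fall short of their sum or fail entirely, whereas a feeble guide can greatly boost a strong one.

1. Insert a strong target on one side and a different, moderate target on the other, and express both guides. Aim initially for a partner with a third to half of the strong guide's solo rate. Using the top target twice risks a stalled array.
2. Build a version with a weak partner too. Few pairs have been characterized, so the best balance must be found locally.
3. Retest each guide alone in the final strain, beside the pair and a no-guide control. Position can change a guide's strength, whatever its reporter rank.
4. Induce triplicates for about three days, and divide the qPCR copy gain by generations, summed across passages as log2(final density / initial density). This allows for growth differences.
5. Keep the pair with the greatest absolute gain, since ratios to tiny solo rates mislead. If gains stall, try a weaker guide on one side, as stronger nicking may not help.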